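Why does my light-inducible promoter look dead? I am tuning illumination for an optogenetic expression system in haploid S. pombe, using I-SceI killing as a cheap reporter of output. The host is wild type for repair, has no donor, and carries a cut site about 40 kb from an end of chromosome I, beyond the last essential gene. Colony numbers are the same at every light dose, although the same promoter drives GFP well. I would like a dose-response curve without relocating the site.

Colony counts report cutting only where a cut is lethal. Beyond the last essential gene, fission yeast can shed the tip, degrade inward to a repeat, and recombine with a similarly oriented copy at another end. Almost every cell may heal, losing the target as it does so. Your promoter could be working well.

Score loss of the tip instead.

1. Insert a marker between the site and the telomere.
2. Give each light dose without selecting for the marker.
3. Recover colonies in the dark on nonselective plates, then replica-plate onto selective medium.
4. Plot the fraction of colonies lacking the marker minus that fraction in the dark control.
5. Confirm losses by PCR, since subtelomeric markers can be silenced.

If the curve saturates, use shorter or dimmer pulses.

Rescue on chromosome I is plausible from its repeats but is not established, and marker loss still needs validation as a quantitative readout. Look for shared repeats inward as far as the first essential gene, and compare a few doses with early qPCR across the site, normalized to an uncut locus.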